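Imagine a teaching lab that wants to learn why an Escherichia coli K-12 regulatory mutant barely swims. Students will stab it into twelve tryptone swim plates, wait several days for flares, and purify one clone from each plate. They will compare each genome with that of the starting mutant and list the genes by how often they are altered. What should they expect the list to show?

**1. If one gene is altered in all twelve clones, will it be the suppressor?**

It may be, but the list alone cannot establish that. Swim plates also select faster spreaders among normal cells. In Listeria monocytogenes EGD-e, fliM mutations appear in both rsbX-deletion escapers and wild-type edge isolates, probably as adaptation to the assay. In E. coli, this is a risk to check.

**2. What would reveal such adaptation here?**

Take several independent wild-type colonies through identical plates, pick their edges identically, and sequence them and their parent. New mutations in the same gene, even at different positions, would show that recurrence does not require the defect. That gene moves down the list but stays on it, since a real suppressor can also benefit wild type.

**3. Where else might suppressors appear?**

They could lie near the bottom, divided among several genes of one pathway. Group all changes, including large deletions, by pathway. Then rebuild the candidates singly and together in the unselected mutant, and credit whatever restores swimming before fresh flares can arise.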